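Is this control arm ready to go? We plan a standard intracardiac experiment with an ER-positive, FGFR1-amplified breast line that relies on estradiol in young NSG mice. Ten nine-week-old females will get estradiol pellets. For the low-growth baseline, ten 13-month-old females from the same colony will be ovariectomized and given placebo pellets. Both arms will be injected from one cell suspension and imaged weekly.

Best answer: Your baseline assumes that the cells will keep a known requirement in a different sort of animal. What looks like a trait of the cells can partly reflect the host in which it was measured, so changing the host along with the treatment leaves you unable to say which produced the result.

Your placebo mice are nearly a year older than the others, and for this kind of line that matters. Aged NSG mice can support metastases in the body as well as the brain without supplementation. Ovariectomy doesn't prevent this, and the explanation isn't known. Your baseline arm will probably develop considerable disease, making estradiol seem less important than it is in young mice, or making you think that the stock has drifted.

Estrogen dependence isn't fixed for a line, so revise the design before injecting. Use nine-week-old ovariectomized mice for both the estradiol and placebo arms. If the older animals interest you, run them as additional groups, with and without ovaries. Expect extracranial growth in most or all of those, measure head and body separately over several months, and give them humane endpoints that cover systemic burden.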